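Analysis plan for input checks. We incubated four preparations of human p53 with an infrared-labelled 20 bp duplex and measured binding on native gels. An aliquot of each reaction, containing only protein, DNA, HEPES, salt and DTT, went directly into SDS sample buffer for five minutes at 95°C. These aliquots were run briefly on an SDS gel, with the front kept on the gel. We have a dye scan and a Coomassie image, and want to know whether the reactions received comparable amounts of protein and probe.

These aliquots met SDS without any crosslinker. Had they been mildly fixed with glutaraldehyde and run cold, the duplex could have stayed with p53, and we would look for dye at the tetramer and higher bands. Unfixed p53 unfolds and releases its DNA, so the ordinary reading applies. We will measure protein at the Coomassie-stained monomer band and probe at the fluorescent band near the front, subtract local background, and compare each across the four lanes. Conclusions about binding will come from the native gels.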